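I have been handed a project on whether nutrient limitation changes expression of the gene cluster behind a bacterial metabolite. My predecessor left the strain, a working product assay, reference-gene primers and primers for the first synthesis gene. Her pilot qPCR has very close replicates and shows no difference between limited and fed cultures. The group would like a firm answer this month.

What does her pilot establish? It gives a precise result for one gene. Even on a shared transcript, others could be climbing or dropping through internal promoters, early termination or unequal decay. Amplifying across junctions would exclude none of these. I'll label her result with the gene's name and test any leftover cDNA.

First I'll list all the genes by role: synthesis, tailoring, transport and regulation. Each gets its own amplicon, or its own RNA-seq count. This is where the money matters most. If I have to economize, I'll cover every role and transcription unit, keep several synthesis genes and narrow my claim.

Genes may respond on different days, so I'll harvest replicate limited and fed cultures at the same hour daily, through onset and refeeding. The same samples will supply product per cell and a stress indicator, which may trail the RNA by about a day.

Provided efficiencies are near perfect, ΔCq is target Cq minus mean reference Cq, and log2 fold change is fed ΔCq minus limited ΔCq. I'll plot each gene over time with confidence intervals. A cluster average could hide opposing movements.

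To test agreement, I'll fit ΔCq against gene, treatment, time and their interactions, with random effects for culture and RNA sample. Terms containing both gene and treatment reveal divergence. One significant gene beside a nonsignificant one doesn't. I'll also check whether treatment shifts the Cq gap between two cluster genes, which cancels reference error, and confirm surprises with a second amplicon.

If the genes agree, I can speak for the pathway. Otherwise I'll report each and say which follow the product. “No effect” requires every interval to exclude a meaningful change.

Evidence for such divergence is thin, and its frequency is unknown. Her gene may prove an adequate marker, but I must first see it track the rest in this strain under this limitation.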